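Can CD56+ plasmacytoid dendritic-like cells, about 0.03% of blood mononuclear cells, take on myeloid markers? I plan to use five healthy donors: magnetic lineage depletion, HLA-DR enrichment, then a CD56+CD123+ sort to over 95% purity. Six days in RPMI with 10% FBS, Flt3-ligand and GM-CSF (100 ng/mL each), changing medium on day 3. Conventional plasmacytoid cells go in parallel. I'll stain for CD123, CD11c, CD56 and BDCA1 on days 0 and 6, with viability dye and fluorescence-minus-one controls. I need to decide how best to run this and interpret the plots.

If your day 6 plots misled you despite good controls, the likeliest source would be the identity of the sorted cells. Purity only tells you that they fall in your gate. CD56+CD123+ blood dendritic cells overlap substantially with AXL+SIGLEC6+ transitional cells, which already lean towards a conventional dendritic fate. This is likely here. It would leave the marker gain real, but undermine a claim that true plasmacytoid cells had switched lineage.

The other blind spot is selective survival. A few contaminating myeloid cells could persist in GM-CSF while your targets die, and a viability dye misses cells that have already disintegrated. Without division, 5% contamination could make up half the final culture only if total recovery fell to about 10%. With good recovery, it would need several divisions, which mature blood myeloid dendritic cells are unlikely to manage. Absolute counts can therefore largely settle this.

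Check that your depletion cocktail omits anti-CD56, since many lineage mixes include it. Expect at most 30,000 targets per 100 million mononuclear cells, so start from buffy coats, use small round-bottom wells and change half the medium gently. Exclude CD11c-high and BDCA1-high cells at the sort, add AXL, SIGLEC6 and BDCA2 on day 0, and use counting beads on both days. Conventional plasmacytoid cells may survive poorly, so an extra IL-3 well would help that comparison.

I would go ahead, and I expect a substantial fraction of the CD56+ cells to gain CD11c and BDCA1 and lose some CD123, with much less change in conventional plasmacytoid cells. Plot CD123 against CD11c and CD11c against BDCA1, using each day's own controls. If double-positive cells clearly outnumber what the starting contaminants could supply, conclude that this population acquires myeloid markers in culture, most plausibly through maturation of already myeloid-biased cells.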